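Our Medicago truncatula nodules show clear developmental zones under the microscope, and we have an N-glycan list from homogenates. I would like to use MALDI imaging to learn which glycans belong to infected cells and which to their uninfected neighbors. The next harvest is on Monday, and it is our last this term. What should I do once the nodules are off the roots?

Have 10% formalin ready on Monday, because fixation followed by paraffin embedding is your most important decision. Cutting fresh-frozen nodules is quicker but risks empty images. Crosslinking probably keeps the glycoproteins in place through the washes.

1. Fix for 24 hours, rinse, dehydrate, clear in xylene and embed.
2. Cut lengthwise at 7 µm onto conductive slides, then bake, remove the wax and rehydrate.
3. Retrieve by steaming for half an hour in citraconic buffer at about pH 3.
4. Dry in a desiccator with no exchange into water, which would raise the pH too far for the enzyme.
5. Spray PNGase H+ at about 100 U/mL in 15 passes at 25 µL/min. Allow two hours at 37°C in a humid chamber.
6. Apply 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid, and use 15 µm pixels to distinguish cell types.

Outcomes vary among laboratories and the evidence is slim, so begin with a single section. Look for xylosylated and core-fucosylated glycans on the tissue, and check that cracks stay dark, which argues against spreading.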